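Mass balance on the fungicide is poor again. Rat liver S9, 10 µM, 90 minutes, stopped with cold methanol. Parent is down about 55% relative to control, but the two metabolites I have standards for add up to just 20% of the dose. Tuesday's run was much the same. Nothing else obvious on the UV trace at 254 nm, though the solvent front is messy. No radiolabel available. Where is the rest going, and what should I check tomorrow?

The missing 35% or so of the dose is most likely in metabolites you're not seeing, either polar products buried in the solvent front or products that absorb poorly at 254 nm. Next come material trapped in the pellet, including covalent adducts, and poor recovery of your two known metabolites. If the fungicide is hydrophobic and your control was buffer or another preparation, some of the 55% may also be non-metabolic loss, which can differ between them.

Tomorrow, first rerun retained extracts on a gradient starting with a hold at 2 to 5% organic and ending with a strong wash, collecting 210 to 400 nm. Evaporate the methanol and redissolve in weak solvent, since injecting strong solvent may itself be spoiling the front. Overlaying a fungicide-free incubation and time zero should reveal new peaks.

Alongside that, spike parent and both standards into quenched S9 to check recovery, and re-extract the pellets twice with acetonitrile. Low spike recovery means fixing the extraction first. Also incubate each metabolite separately, because its disappearance would point to onward metabolism, and sample parent incubations at 0, 15, 30, 60 and 90 minutes, calculating depletion against the same S9 without cofactors. If you supplied conjugation cofactors, glucuronidase or sulfatase treatment is worth adding.

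If the gap remains, get full-scan LC-MS in both polarities, including an incubation with 5 mM glutathione to trap reactive intermediates. Without a label you can't readily quantify bound material, so report the remainder as unaccounted for.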